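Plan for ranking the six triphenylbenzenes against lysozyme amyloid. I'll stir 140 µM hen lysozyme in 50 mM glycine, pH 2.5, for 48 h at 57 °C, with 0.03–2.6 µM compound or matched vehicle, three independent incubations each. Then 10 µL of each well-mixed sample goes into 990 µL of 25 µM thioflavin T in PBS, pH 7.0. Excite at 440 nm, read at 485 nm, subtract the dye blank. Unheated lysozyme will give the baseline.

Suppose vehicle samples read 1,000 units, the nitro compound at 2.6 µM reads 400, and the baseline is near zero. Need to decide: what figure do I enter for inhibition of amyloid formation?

Enter 60% inhibition for the nitro compound at 2.6 µM, measured by thioflavin T at 48 h.

The calculation is 100 × (vehicle − sample)/(vehicle − baseline). With the baseline near zero, this is 100 × (1,000 − 400)/1,000 = 60%.

A nitroaromatic could in principle absorb light, quench the dye or displace it from fibrils, so the amount reaching the cuvette matters. Adding 10 µL to 990 µL is a 100-fold dilution. That leaves at most 26 nM compound alongside 25 µM dye and 1.4 µM lysozyme, counted as monomer.

Even with a generous extinction coefficient of 50,000 per molar per centimetre, 26 nM gives an absorbance of roughly 0.001 over 1 cm, which removes well under 1% of the light. Collisional quenching is negligible at that concentration. For displacement or quenching on the fibril, the compound would have to silence most of the bound dye while outnumbered about 1,000 to one by thioflavin T and present at only one molecule per 54 lysozymes. That is an implausible source of a 60% drop.

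The rest of the comparison is matched. Vehicle samples share the solvent, heating and stirring, and mixing before sampling keeps settled fibrils represented. Dilution into PBS brings every sample to the same reading pH, while unheated lysozyme accounts for signal from the native protein.

Calculate inhibition for each of the three independent incubations against its matched vehicle, then report the mean and standard deviation. Treat the other five compounds in the same way. Rank them by IC50 where the curves cross 50%, and list any that do not reach it as greater than 2.6 µM. The nitro compound has passed 50% by the top dose, so its IC50 should lie below 2.6 µM, with the lower doses fixing the value.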